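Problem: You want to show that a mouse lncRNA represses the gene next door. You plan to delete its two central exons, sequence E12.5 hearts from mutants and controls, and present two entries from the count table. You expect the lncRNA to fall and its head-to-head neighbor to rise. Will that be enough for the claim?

Diagnosis: No. Those entries would look the same if your deletion sent an abnormally long transcript into the neighbor. A mouse Hotair deletion produces such a transcript despite divergent orientation, so check your allele too.

Action: Use hearts matched for stage, dissection and linked background. Display uniquely mapped reads, strand by strand, through both flanking genes in each genotype. Look for mutant-only signal running from the breakpoint into the neighbor. If you find it, name it as a potential cause and replace "the lncRNA represses this gene" with "this allele raises its RNA."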